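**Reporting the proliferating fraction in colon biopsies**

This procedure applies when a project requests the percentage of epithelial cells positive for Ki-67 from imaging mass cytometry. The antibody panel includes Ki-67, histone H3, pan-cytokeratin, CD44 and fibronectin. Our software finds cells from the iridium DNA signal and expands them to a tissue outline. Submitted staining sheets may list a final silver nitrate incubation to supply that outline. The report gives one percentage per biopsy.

1. Strike silver from the staining sheet. After iridium, even 10 µM can produce flakes holding both metals. Flakes counted as Ki-67-negative nuclei would lower the reported percentage.
2. Follow the antibodies with two Tris-buffered saline washes, ten minutes of intercalator and one five-minute buffer wash to clear unbound stain. Desalt with a brief dip in doubly distilled water and dry overnight at room temperature.
3. Outline the tissue with whichever of pan-cytokeratin, CD44 and fibronectin stain well. Transform each by (intensity − low)/(high − low), taking its 0.5th and 99.5th percentiles as limits, so that no marker dominates. Clip to between zero and one and average.
4. Segment with this image and iridium. Confirm nuclei against histone H3, since they set the denominator, then calculate the Ki-67-positive share of epithelial cells.
5. For slides already given silver, overlay both metals and stain fresh sections if they share flakes. Dropping silver from the analysis leaves the false iridium. The size of the error is not established, so apply no standard correction.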